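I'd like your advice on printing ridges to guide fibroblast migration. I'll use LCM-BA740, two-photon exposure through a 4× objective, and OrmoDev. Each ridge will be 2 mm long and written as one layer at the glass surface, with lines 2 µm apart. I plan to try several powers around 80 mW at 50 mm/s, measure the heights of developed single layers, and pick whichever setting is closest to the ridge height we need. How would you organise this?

Calibrate on developed single layers, just as you propose, and write them exactly as you will write the ridges. Their height is the very dimension you need.

That measurement misleads when it is used to set the spacing in a tall stack. With this resin and objective, it can overestimate usable spacing about fivefold, leaving blocks short, deformed or missing. Each of your ridges is one layer thick, so you have no layer spacing to choose, and multilayer test blocks would add nothing.

Here is how I would do it.

1. Prepare the glass as you will for the cell experiment. Locate its surface and keep the same focus position relative to it throughout, because this affects how much of the layer stands above the glass.
2. Write a few ridges at each candidate power, holding the speed at 50 mm/s and the lines 2 µm apart. Use the real ridge width, and record where each setting sits on the slide.
3. Develop the slide in OrmoDev with the timing, rinsing and drying you intend for the finished pieces.
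4. Note which ridges remain complete and attached. The lowest power that leaves them intact marks your minimum exposure at this speed. If they all wash away, raise the power or scan more slowly and repeat.
5. View the survivors from the side, measure their heights above the glass, and plot the average against power. If your target falls between two settings, print another set at an intermediate power.
6. Keep the speed fixed once you have calibrated. Faster scanning needs more power, so a change of speed would call for a new series.

Then print the migration slides at the power whose intact single layers come closest to your target height.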